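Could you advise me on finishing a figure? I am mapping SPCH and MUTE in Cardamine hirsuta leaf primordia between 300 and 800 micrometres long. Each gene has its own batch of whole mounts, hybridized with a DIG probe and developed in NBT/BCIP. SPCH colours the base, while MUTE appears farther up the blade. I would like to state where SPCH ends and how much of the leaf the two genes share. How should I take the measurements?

Your SPCH endpoint rests on where purple precipitate stops being visible. Lone expressing cells farther up can escape that stain, making both the domain and the shared region look too small. Keep your DIG probes and separate batches, but repeat the detection with peroxidase-linked antibodies and fluorescent tyramide. Clear for two days in ClearSee containing 1% Calcofluor White, then take confocal stacks right to the tip. Score cells containing clustered dots absent from sense controls, divide their distances from the base by primordium length, and compare the two genes' ranges.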